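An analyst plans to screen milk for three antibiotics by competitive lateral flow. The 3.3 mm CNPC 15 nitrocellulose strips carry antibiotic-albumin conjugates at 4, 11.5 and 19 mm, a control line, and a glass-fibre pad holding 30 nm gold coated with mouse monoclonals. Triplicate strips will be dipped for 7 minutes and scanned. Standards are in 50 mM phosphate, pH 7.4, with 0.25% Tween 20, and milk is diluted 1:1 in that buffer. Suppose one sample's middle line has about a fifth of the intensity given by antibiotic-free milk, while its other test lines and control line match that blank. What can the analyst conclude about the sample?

In a competitive strip, antibiotic in the sample occupies the gold-labelled antibody and prevents it from binding the matching conjugate on the membrane. A middle line reduced by about 80% therefore points to the antibiotic assigned to the 11.5 mm position, with no detectable competition at the other two lines.

Milk's flow behaviour could conceivably complicate this. Even diluted 1:1, it contains fat and protein and may wick more slowly than buffer, changing both the reaction time and the amount of gold passing each line in 7 minutes. To explain the result, though, this sample would have to flow very differently from the blank, and in a way that weakened only the middle line. The blank is itself milk, so the general effect of milk is shared. Moreover, the line at 19 mm and the control line developed normally, and the gold that reached them had to pass the middle line first. Inadequate flow would affect several lines, particularly the farthest ones. It would not remove four fifths of the signal at one position while sparing those on either side. A loss that large is also well beyond ordinary strip-to-strip variation.

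The difference between milk and buffer would bear on reading an exact concentration from the buffer standards, but the screening call rests on comparing milk with milk and does not need that conversion.

The straightforward reading holds. The sample screens positive for the antibiotic detected at the middle line, and negative for the other two at the strip's detection limits in milk diluted 1:1.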